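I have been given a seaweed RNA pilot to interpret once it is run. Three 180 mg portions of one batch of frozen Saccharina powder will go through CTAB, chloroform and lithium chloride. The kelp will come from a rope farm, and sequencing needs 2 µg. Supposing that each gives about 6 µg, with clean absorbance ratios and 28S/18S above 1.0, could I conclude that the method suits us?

This is a slow cleanup applied to a slimy tissue, and such procedures can sacrifice fragile material for no gain. Agar-producing reds give roughly four or more times as much RNA with quick guanidine lysis and a column, probably because they contain little that makes the longer route necessary.

That argument needs a tissue that columns can cope with. Saccharina is a brown seaweed, rich in phenolics and alginate, and browns are where CTAB generally does better. Such a result would be just what I should expect, with enough RNA of adequate integrity in every portion.

So yes, I could accept the method. I would keep CTAB, chloroform without phenol and lithium chloride precipitation, treat with DNase, and proceed to the main samples.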